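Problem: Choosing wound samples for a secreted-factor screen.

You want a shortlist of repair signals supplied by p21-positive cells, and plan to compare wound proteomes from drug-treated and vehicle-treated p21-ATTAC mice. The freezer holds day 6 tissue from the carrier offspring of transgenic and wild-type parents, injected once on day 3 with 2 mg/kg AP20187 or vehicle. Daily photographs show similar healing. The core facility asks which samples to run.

Hold the submission. The screen can reveal what these cells supply only if they were removed while they mattered. Your mice are heterozygotes, whose single copy probably makes too little caspase at this dose, so you could be comparing two undepleted groups. The injection was also late. Wound margins translate stored p21 mRNA from roughly 90 minutes after injury, and the cells contribute mainly in the first days.

Generate new material as follows.

1. Intercross carriers and identify homozygotes with a PCR that distinguishes the inserted from the empty locus. Allow four pups per mouse needed.
2. Give homozygotes vehicle or 2 mg/kg AP20187 shortly before wounding, and include drug-treated wild types.
3. Follow area relative to day 0 through days 1–3, collecting screening tissue within that period.
4. Stain p21 protein at 24 hours, scoring dermis and epidermis separately, since keratinocytes may persist.

Support for this approach is limited, and not every lab sees the same pattern. Submit samples once your own staining confirms depletion, and link candidates only to the loss of the depleted population.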